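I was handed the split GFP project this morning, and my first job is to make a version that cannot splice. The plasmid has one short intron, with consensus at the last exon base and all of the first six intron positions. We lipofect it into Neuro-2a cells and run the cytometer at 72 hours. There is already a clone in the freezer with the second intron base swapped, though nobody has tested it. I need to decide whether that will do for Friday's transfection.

Green events arise when a cell's many plasmid copies together yield enough spliced message to cross my gate. Even imperfect splicing can manage that, and consensus flanks probably keep U1 binding. So I expect the freezer clone to give plenty of positives, perhaps nearly the parent's share, and swapping only the first base would be no better. I need two hits: both donor bases, or one plus a flank. I'll change both bases. Since the evidence covers just one intron, I'll check against parent and marker-only wells, gating on a cotransfected marker.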